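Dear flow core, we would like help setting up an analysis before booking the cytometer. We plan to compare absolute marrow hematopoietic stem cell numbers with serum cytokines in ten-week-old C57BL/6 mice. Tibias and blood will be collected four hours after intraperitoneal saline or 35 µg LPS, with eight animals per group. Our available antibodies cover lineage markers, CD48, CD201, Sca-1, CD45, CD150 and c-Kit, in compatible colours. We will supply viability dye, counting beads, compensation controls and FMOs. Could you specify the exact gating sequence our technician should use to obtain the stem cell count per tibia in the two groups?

What can change in four hours? Quiescent stem cells need more than a day to divide, and I expect little exit from marrow this early. Surface markers can move much faster. A large apparent change in number would therefore make me suspect the gate.

Is Sca-1 safe? LPS induces it through interferons, which can pull progenitors into the stem cell gate. That takes cytokine release and new protein, so it is probably still building at four hours. Most of those progenitors also carry CD48 and can be excluded.

Should I substitute CD201, as is common in inflammation? Here I hesitate. CD201 is EPCR, which the protease ADAM17 cuts from the surface. Inflammatory signals activate that enzyme within minutes. Your dose is about 1.5 mg per kilogram, a strong stimulus, and shedding could easily outrun replacement. I think there is a substantial risk that stem cells stay in the tibia but turn CD201 negative. Requiring it would create false depletion that tracks your cytokines. FMOs would not reveal the error. I cannot be sure of its size, but I would leave CD201 out of the definition.

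What sequence follows? Gate on stable acquisition time and count the beads separately. Select cells by scatter, then singlets, live cells and CD45 positive cells. Next take lineage negative cells, then c-Kit high and Sca-1 positive cells, and finally CD150 positive, CD48 negative cells. Use identical gates in both groups.

For the count, divide final events by bead events and multiply by beads added. Then divide by the fraction of one tibia in the tube.

My one precaution is to repeat the count without the Sca-1 requirement. An increase seen only with Sca-1 suggests marker induction. Report the CD150 positive, CD48 negative count from the full sequence as phenotypic stem cells per tibia, with no CD201 gate.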